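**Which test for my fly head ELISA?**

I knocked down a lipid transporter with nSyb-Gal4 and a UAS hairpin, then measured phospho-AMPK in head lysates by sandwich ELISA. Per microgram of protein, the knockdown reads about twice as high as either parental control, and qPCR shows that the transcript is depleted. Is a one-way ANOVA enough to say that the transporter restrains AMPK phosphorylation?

**Best answer**

First cross nSyb-Gal4 to a luciferase or GFP hairpin, matching your line's background, vector, hairpin type and insertion site. Neuronal expression of a hairpin can raise head phospho-AMPK roughly two- to threefold even without a fly target. Neither parental control drives one, so your doubling is inconclusive whatever the ANOVA says. Neither qPCR nor a second transporter hairpin resolves this.

Add two or three driven hairpins against genes unrelated to AMPK, keep the parental controls, and rear everything together. Put every genotype on each plate, and measure total AMPK and protein too.

Non-targeting divided by driver-only estimates the artifact. Knockdown divided by non-targeting estimates the transporter's effect, so test that contrast and give its confidence interval. A rise clearly above all the control hairpins deserves confirmation with a mutant. One within their spread leaves the question open.

The evidence for this artifact is narrow and comes from tubulin-normalized blots, so let your own ELISA controls set the threshold.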